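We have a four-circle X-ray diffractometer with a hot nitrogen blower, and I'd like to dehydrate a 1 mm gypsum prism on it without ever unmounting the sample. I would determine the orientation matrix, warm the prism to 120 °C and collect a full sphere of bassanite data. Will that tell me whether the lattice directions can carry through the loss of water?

Grind some gypsum to micrometre size first, heat it for 1 hour at 130 °C, and take electron diffraction from roughly 400 nm patches of several grains. Limit beam damage by staying within about 3,400 electrons/Å² at 200 kV.

For one pure natural gypsum, millimetre crystals turn into bassanite with no bulk orientation, although pre-ground grains diffract locally as single crystals. Your blower may well give rings too, and they would not exclude inheritance. Base your answer on the grains, reading single-crystal bassanite patterns as support at that size only.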